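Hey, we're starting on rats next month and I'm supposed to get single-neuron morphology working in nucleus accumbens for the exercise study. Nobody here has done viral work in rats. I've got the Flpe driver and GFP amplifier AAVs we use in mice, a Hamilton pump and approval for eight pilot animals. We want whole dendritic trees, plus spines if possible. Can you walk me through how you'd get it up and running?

I'd use your existing viruses and spend the pilot finding the driver dilution, which sets cell number, while keeping the amplifier high for brightness and reliable switching on. First check that the driver's promoter doesn't need Cre or a mouse transgene. AAV8, AAV9 and AAV1 generally work well in rat striatum.

1. Hold the amplifier at about 1 to 5 × 10^12 vg/ml final. The driver needed can differ a hundredfold between cell types, so your mouse recipe may not transfer. Try driver:amplifier genome ratios of 1:10, 1:100, 1:1,000 and 1:10,000, diluting freshly in PBS with 0.001% Pluronic F-68. If you can, add a constitutive red AAV to mark infected cells.
2. Inject five rats bilaterally, giving two hemispheres per dilution and two without driver to check leak. Match the study's strain, sex and age.
3. For adult core, start around AP +1.6 and ML ±1.6 mm from bregma, and 7.0 mm below the skull. For medial shell, try ML ±0.8 at a similar depth. Check against the atlas, ideally with dye in a spare cadaver.
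4. Deliver 500 nl at 100 nl/min through a glass pipette or 33 gauge needle, then wait ten minutes to limit backflow.
5. At three to four weeks, perfuse with 4% paraformaldehyde, postfix overnight and cut 250 to 300 µm vibratome sections. Medium spiny trees span roughly 300 to 400 µm, so keep serial order for following cut branches.
6. Clear with a GFP-friendly aqueous method and mount with spacers. If the signal is faint, stain for GFP over several days.
7. Image trees at 20 to 40× with steps of about 1 µm, and spines near the surface at 63× with 0.2 µm steps.
8. Confirm the best dilution in the other three rats, using the study's real expression time. Aim for a few isolated cells per section.

Strong red with little green calls for more driver, while weak red suggests poor delivery or the wrong serotype. If the amplifier labels many cells without driver, lower its dose or get another batch. If sparseness stays unreliable, Lucifer yellow fills in fixed slices give good spines, while Golgi-Cox is cheaper for large cohorts. For the study, trace blind, separate core from shell and treat the rat as your experimental unit.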